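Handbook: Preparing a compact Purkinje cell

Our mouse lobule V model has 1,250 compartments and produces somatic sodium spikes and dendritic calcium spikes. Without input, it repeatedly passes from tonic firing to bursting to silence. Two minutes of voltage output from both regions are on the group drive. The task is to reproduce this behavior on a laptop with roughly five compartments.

1. Merge the dendrites into three cylinders for speed. Expect the shortening to endanger tonic firing, even with added dendritic load.
2. Restore separation from the soma with one active dendritic cylinder, provisionally 400 µm long and 3 µm thick.
3. Adjust its length at our axial resistivity, correcting for membrane area each time, because dimensions may not transfer between models.
4. Require every phase in the saved output. Extend the cylinder if the tonic phase is missing. Test longer and shorter versions if bursts are missing, since either error can remove them.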